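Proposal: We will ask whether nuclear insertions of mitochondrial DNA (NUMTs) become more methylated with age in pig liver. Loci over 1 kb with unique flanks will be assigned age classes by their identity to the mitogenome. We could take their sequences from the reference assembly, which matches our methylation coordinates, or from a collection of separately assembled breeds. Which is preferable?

Review: The age classes depend on small differences between a rare template and an abundant one that was sequenced alongside it. Such differences can vanish from a consensus, probably when the plentiful reads are used to correct the scarce sequence. If mitochondrial reads have done this in the reference, old insertions will enter your young class and could blur a real trend.

I favour the collection, provided that you use it to compare identities and not merely to confirm presence. A correctly located pig NUMT of about 90% identity occasionally appears at 98%, which cuts its apparent age about fivefold. Match loci by their flanks, align all copies to one mitogenome, and flag any that is several points above its orthologues. Leave that locus unclassified until long reads anchored in its flanks settle the sequence.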